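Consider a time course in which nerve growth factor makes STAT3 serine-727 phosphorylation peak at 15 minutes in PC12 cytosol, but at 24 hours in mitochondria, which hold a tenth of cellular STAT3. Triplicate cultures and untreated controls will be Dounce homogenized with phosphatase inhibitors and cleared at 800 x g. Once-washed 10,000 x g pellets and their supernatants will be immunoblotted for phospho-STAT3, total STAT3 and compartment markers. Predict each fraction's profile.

The main thing to weigh is cytosol carried into your crude pellet, since the extramitochondrial pool is about nine times larger. As a rough estimate, the first pellet might retain 2–5% of the supernatant, and one wash should reduce that at least tenfold. This leaves about 0.2–0.5% of cellular STAT3 as contamination, against up to 10% in mitochondria. Even if cytosolic STAT3 were five times more phosphorylated at 15 minutes, it would add only about 10–25% to the pellet signal. It could give a small early shoulder, but it could not create a 24-hour peak when cytosolic phosphorylation has already fallen. Your cytosolic marker will show whether carryover approaches the several percent needed to compete.

The reverse leak matters less. If homogenization released a fifth of mitochondrial STAT3, that would put 2% of the cellular total into a supernatant containing nearly 90%, producing at most a slight late lift.

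Nerve growth factor also changes the cells over 24 hours, which could alter mitochondrial recovery or let sheared neurites trap some cytosol. Outgrowth is still modest at that point, and your compartment markers and total STAT3 blots should expose any appreciable shift.

You should therefore see two distinct profiles. In the supernatant, phospho-Ser727 relative to total STAT3 should rise sharply, peak at 15 minutes and decline towards baseline. In the pellet, it should rise slowly and be highest at 24 hours, perhaps with a small early shoulder. Untreated cultures should stay near baseline, and total STAT3 should remain predominantly in the supernatant. Plot each fraction against its own untreated control, because loading equal protein overrepresents the pellet on a per-cell basis.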